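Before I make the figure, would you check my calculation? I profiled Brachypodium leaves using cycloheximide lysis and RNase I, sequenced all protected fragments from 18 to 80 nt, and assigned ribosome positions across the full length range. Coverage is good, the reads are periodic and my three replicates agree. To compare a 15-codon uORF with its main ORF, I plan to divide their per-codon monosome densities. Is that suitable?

Yes, go ahead. Such ratios probably run low when a 27–36 nt cut removes the 21–25 nt footprints of vacant-A-site ribosomes, which can be enriched near starts and hence on short uORFs. Evidence for that is mixed across labs, and your own reads would let you check it. But you kept 18–80 nt, so those footprints are already counted and no correction applies.

Divide each region's monosome count by its length in codons, then divide the uORF value by the main ORF value. Plot each replicate, and give the size range in the legend.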